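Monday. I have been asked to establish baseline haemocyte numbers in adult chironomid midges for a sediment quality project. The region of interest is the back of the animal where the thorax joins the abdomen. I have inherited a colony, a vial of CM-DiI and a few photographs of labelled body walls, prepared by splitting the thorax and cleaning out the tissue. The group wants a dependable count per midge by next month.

These counts arise because injected dye makes haemocytes brighter than their surroundings. In mosquitoes, that contrast fails once flight muscle is cut, since the injured fibres take in CM-DiI too and drown out adjacent cells. Midges also have a thorax packed with flight muscle, so the inherited preparation could well undercount. Cleaning more thoroughly would only injure more fibres.

I will therefore count before making any cut. My starting point is the mosquito recipe of about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS, injected well clear of the junction, followed by 20 minutes alive at 27°C. Then I will immobilise each midge with cold, lay it back uppermost without squashing it, part the wings, and immediately count through the cuticle between set landmarks.

The transfer to midges is unproven, so I must confirm that the dye marks their haemocytes and that I can see through the cuticle. I will also dissect some counted individuals, recount them, record intact minus dissected for each, and note any newly stained muscle.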